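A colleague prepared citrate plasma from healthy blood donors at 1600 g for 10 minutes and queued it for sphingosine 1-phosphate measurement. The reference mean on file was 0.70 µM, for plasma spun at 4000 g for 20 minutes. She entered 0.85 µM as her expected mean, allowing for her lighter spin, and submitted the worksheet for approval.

The upward allowance assumes abundant leftover platelets, which she has not counted. She should count them under both protocols, since settings alone cannot establish how well a particular lab removes them. If both preparations are platelet-poor, her expectation belongs a little below 0.70 µM. Prolonged hard centrifugation can itself raise S1P, conceivably from tightly packed red cells. If platelets persist, she should re-spin the separated plasma.

Findings vary among laboratories, so approval should await split donor samples, with the target set to 0.70 × exp(mean(ln(her protocol/reference protocol))).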